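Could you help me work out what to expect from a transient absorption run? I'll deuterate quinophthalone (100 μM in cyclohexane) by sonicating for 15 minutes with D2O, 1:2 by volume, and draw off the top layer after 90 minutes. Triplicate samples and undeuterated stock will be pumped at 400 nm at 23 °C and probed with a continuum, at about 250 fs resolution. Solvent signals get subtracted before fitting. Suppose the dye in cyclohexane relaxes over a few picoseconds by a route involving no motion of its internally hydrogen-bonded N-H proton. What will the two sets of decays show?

The N-H proton is held in an internal hydrogen bond, so exchange with D2O could be incomplete, and stray moisture could reverse it. That would shrink a real isotope effect, but your proposed route involves no motion of this proton, so N-H and N-D molecules should relax at essentially the same rate in any proportion. The top layer is cyclohexane and retains very little water, leaving the dye's surroundings practically unchanged.

The normalised decays should therefore overlap, with the same few-picosecond lifetime, comfortably resolved at 250 fs, and a lifetime ratio near 1 within your triplicate scatter. To use that match as evidence for the mechanism, confirm the exchange by IR or NMR.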